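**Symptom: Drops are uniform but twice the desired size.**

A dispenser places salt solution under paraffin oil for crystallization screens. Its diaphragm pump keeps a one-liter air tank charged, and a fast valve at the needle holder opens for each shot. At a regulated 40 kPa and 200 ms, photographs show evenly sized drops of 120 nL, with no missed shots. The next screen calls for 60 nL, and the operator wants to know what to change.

The usual remedy is to reduce the pressure, and its weakness appears when the pump motor has to start afresh for every shot. A weakly driven pump builds pressure slowly and ejects erratically until the pulse is lengthened, so the smallest reliable drop can actually grow. Here, however, the valve draws on a tank that is already charged. Motor start-up plays no part in the shot, and the usual remedy is appropriate.

Leave the valve time at 200 ms and lower the regulator to about 20 kPa. Once the reading has settled, discard the first few shots and photograph several more beside a scale. Convert each diameter d to volume with V = πd³/6. A spherical 60 nL drop measures about 486 µm across.

If the drops are a little small, raise the pressure slightly, since some of it goes into overcoming surface tension at the tip. Alternatively, stay at 40 kPa and try about 100 ms. Confirm the chosen setting with fresh drops before filling the plate.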